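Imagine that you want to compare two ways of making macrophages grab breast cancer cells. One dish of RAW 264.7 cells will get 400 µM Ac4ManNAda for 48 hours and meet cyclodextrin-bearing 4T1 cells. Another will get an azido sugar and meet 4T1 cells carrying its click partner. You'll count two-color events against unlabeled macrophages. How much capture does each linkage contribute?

What should catch your eye is the two days in adamantane sugar. That alone activates these macrophages, raising CD86, F-actin and migration about as much as LPS, without inducing nitric oxide the next day. Beating unlabeled cells therefore doesn't prove that the linkage worked. Check CD11b and CD86 after amantadine alone and ManNAc alone, to tell tag from sugar. Then give each labeled population plain targets, partner-bearing targets and pre-blocked targets, using excess amantadine to block cyclodextrin. Score each linkage by its blockable gain over its own plain-target baseline.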